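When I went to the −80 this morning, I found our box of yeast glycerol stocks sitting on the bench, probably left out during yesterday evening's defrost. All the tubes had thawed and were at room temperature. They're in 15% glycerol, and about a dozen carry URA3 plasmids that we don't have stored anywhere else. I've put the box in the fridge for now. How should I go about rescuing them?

They are very likely all recoverable. Yeast usually survive a night at room temperature in 15% glycerol, and with little growth there will have been little plasmid loss. Keep the box at 4 °C, plate everything today, and make new stocks from what grows.

1. Start with the dozen plasmid strains. Check the labels, wipe the tubes with ethanol without smudging the ink, and mix well, since the cells will have settled. Open them carefully in case fermentation has built up pressure.

2. Streak 10 to 20 µL of each plasmid strain on SC minus uracil, and the other strains on YPD. If you have no dropout plates, use YPD today and replica plate onto selection as soon as you can.

3. Once they are plated, move about 100 µL of each irreplaceable stock to a sterile tube in the fridge and return the originals to the −80, marked as thawed. Refreezing costs some viability but preserves a backup.

4. Incubate at 30 °C for two to three days, or at 23 to 25 °C for temperature-sensitive strains. Give slow ones five days.

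5. Grow overnight cultures from a sweep of several normal-sized colonies, which avoids fixing a chance mutation or a petite. Keep the plasmid strains in medium without uracil, and check the markers of anything that looks mixed.

6. Mix 700 µL of culture with 300 µL of sterile 50% glycerol. Freeze two tubes of each, ideally in different freezers.

If a streak gives nothing, spin down the remaining stock and plate the whole pellet, splitting it between YPD and selective medium for plasmid strains. Even dead cells can often yield their plasmid, so save a little pellet for a yeast miniprep with glass beads or Zymolyase, then transform highly competent E. coli. That is worth doing for all twelve once they have recovered, so that you also have them as DNA and bacterial stocks.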